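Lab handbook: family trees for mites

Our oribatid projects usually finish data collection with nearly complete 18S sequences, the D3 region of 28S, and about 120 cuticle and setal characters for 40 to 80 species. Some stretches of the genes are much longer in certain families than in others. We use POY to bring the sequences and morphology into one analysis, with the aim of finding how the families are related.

Do not simply cut the genes at conserved motifs and load everything unaligned. POY can then rearrange nucleotides to agree with morphology, concealing conflict even at equal costs. It may also unite unrelated mites with similar sequence lengths. Steps 1 to 4 matter most.

1. **Align by secondary structure.** Apply templates within families, then between them. Use Mfold for unclear stretches and seek compensatory substitutions, because these confirm pairing.
2. **Lock the confident regions.** Keep their gaps and load them as prealigned, with equal costs and fifth-state gaps. This usually puts most sites beyond realignment.
3. **Free each ambiguous region separately.** Variable loops, changing stems and slipped pairings go in unaligned. Combine a variable stem tip with its end loop, since bases can pass between them.
4. **Separate unrelated structures.** Give alternative folds and insertions in different helices their own fragments, to prevent false matches. Score helix presence as a single character, and omit bases of novel helices that have no counterpart.
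5. **Search everything together.** Weight morphology one, so all changes count equally.
6. **Vary costs only in the free regions.** To preserve balance, set the morphology weight to molecular tree length under the new costs divided by that under equal costs. Select the lowest incongruence, (combined length − summed separate lengths) / combined length.
7. **Give Bremer values.** Resampling here draws whole fragments and cannot be read like site resampling. Both measures omit alignment uncertainty.
8. **Run controls.** Analyze locked sites, all sequences and morphology individually. Repeat the combined search unlocked and, where possible, with another morphological matrix. Investigate strong molecular clades that disappear while implied alignments follow morphology. Unlocked trees are naturally cheaper, which does not make them better.

This protocol has had little testing, and a stable tree may still be wrong. Check folds carefully, because locked errors persist, and remember that morphology still affects the free regions.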